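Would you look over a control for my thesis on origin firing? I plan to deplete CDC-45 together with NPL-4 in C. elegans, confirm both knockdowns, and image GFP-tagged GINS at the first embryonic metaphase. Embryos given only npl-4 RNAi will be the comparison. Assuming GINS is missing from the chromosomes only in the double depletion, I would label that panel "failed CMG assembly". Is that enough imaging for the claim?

Yes, it is. Extra imaging matters when the depleted protein might work after the helicase components have been recruited. Removing the activator SLD-2 can empty metaphase chromosomes of GINS too, which is why an unknown factor needs a movie from meiosis II.

You are removing CDC-45, which is itself part of CMG, so the complex cannot be built. Collect your metaphase images with identical settings in both groups and show the knockdown checks beside them. If GINS is missing as you expect, keep the label "failed CMG assembly".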